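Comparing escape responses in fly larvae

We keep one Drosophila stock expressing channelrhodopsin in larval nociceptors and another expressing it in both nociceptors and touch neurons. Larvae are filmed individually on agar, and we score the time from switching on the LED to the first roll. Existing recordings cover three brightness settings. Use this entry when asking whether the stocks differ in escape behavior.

Rolling follows sensory firing, which sudden illumination synchronizes, potentially hiding differences between stocks.

1. Test both pulses and 15 s linear ramps in counterbalanced order, because gradual recruitment may expose differences.
2. Pilot one shared slope that makes the faster stock roll around 1–2 s, leaving room for stragglers. These settings rest on limited mouse evidence, so check their suitability.
3. Record at least seven ramps per larva, censoring nonresponses to preserve the slow tail.
4. Compare per-larva median latency and SD/mean, because stocks can differ in consistency as well as speed.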